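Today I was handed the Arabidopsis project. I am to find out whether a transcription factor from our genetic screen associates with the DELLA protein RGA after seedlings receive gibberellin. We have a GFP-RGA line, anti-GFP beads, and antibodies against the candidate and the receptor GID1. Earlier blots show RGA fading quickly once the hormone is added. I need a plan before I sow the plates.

The standard move is to soak every batch in MG-132, but that could weaken real binding while my controls improve. Mammalian HMG CoA reductase can hold less UBIAD1 under this drug, despite better bait recovery and more bound Insig-1. That precedent is slim and may not extend to plants. Still, I will pick an early harvest from an inhibitor-free gibberellin time course, sow extra seedlings, and compare mock with hormone using background-corrected candidate signal over precipitated RGA. Any negative obtained only with MG-132 gets repeated with and without it, side by side.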